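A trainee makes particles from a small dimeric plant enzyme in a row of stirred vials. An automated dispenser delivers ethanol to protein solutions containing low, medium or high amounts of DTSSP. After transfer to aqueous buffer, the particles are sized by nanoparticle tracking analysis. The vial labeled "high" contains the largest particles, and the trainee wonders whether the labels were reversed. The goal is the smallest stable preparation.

Question 1. Must the labels be wrong?

No. Although one might expect crosslinker to halt growth, more DTSSP during ethanol addition can yield bigger particles, possibly by bridging clusters.

Question 2. Why not simply choose the low dose?

Even that may enlarge them. Form particles without DTSSP, pellet them, sonicate them into amine-free aqueous buffer, and only then crosslink with 5 mM DTSSP.

Question 3. What needs verifying?

This behavior is not established across proteins. Compare diameters in replicate preparations, and measure recovery in case unfixed cores dissolve.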